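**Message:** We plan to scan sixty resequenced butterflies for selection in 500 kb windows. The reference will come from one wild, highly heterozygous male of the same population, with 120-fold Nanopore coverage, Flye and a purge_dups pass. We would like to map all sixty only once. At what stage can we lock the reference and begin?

**Reply:** Reference bias from a distant population is a common worry, but your male is local.

The weak point is fixing coordinates on something pieced together from two discordant sources. Their disagreements leave both redundancy and breaks, and pruning afterwards treats only the redundancy.

His haplotypes may break contigs precisely where they differ most. Your windows would then omit diverse regions, possibly including those under balancing selection.

Lock it after one purge only if duplication is low and contigs comfortably exceed your windows. Otherwise, map his reads to the assembly including its flagged haplotigs, discard the reads that those attract, and rerun Flye on the rest. Reset the coverage cutoffs and repeat until the flags stop. I know this method only from tunicates, so verify the gain against the once-purged version. Weigh N50 against duplicated BUSCOs across all rounds that retain completeness, since the last can be worse than an earlier one. Polish the winner, and then map your sixty.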